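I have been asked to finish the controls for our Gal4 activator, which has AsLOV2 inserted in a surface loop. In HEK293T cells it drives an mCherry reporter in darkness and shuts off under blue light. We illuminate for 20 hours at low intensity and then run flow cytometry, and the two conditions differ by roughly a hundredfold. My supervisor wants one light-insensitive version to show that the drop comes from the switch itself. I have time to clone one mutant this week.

Most people would order C450V, since removing that cysteine prevents the flavin adduct. Over 20 hours, though, it could still switch around twentyfold, and I might wrongly blame light damage. The likely reason, which is unproven, is that the flavin can still be photoreduced and send a signal. C450A blocks the same step, so I cannot assume it is safer. The usual lit mimic, I532E/A536E, can keep switching too.

I will make Q513L, in full-length phototropin numbering, because it disrupts the glutamine that relays flavin changes to the Jα helix.

The evidence is narrow and results differ between labs, so I need to verify it in our fusion. I will run Q513L, the parent and the activator without AsLOV2, each in darkness and under our full exposure. Plain cells will supply the background for (dark − background)/(light − background).

I will accept Q513L only if that ratio is near one and its mCherry level resembles the parent's in darkness. A dead activator would also give a ratio of one.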